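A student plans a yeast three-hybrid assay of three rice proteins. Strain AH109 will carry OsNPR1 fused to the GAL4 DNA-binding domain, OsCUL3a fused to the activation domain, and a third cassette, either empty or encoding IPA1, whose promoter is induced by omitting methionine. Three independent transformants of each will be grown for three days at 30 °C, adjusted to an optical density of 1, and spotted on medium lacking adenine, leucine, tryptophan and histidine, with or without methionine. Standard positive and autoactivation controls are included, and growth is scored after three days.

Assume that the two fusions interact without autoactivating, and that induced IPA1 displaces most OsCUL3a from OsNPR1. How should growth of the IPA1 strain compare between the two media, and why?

Growth on these plates depends on OsNPR1 and OsCUL3a reconstituting GAL4 and driving HIS3 and ADE2, while omitting leucine and tryptophan maintains the plasmids. Methionine represses the third cassette, leaving the fusions largely free to interact. Without methionine, IPA1 accumulates and displaces most OsCUL3a, so the activation domain is no longer efficiently recruited to the reporters.

Methionine omission could itself slow growth and mimic disruption. However, AH109 can make its own methionine, so any effect should be modest, and the empty-cassette strain measures it on the same plates. That control does not reproduce the burden of making IPA1, but one additional protein would have to be markedly toxic to suppress a dense spot over three days. This is unlikely to dominate, and spotting on medium lacking only leucine, tryptophan and methionine would reveal it.

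Residual interaction could instead blur the difference, because a spot at an optical density of 1 contains many cells and HIS3 supports growth at low expression. Simultaneous adenine selection is considerably more stringent, however, so losing most of the interaction should be visible, although growth need not vanish.

The IPA1 strain should therefore grow well with methionine and distinctly less, or barely at all, without it, because induced IPA1 breaks up the complex needed for histidine and adenine synthesis. The empty-cassette strain should grow about equally well on both media.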